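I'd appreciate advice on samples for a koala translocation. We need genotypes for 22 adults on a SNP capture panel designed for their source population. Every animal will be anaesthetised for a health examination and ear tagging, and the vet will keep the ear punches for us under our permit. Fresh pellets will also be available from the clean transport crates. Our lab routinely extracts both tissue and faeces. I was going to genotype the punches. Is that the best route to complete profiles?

Yes, use the punches. Sample preparation becomes a serious issue when pellets are your source of koala DNA. Freezing them untreated and shaving them later leaves around two thirds of loci without a call. In that situation you would shake each fresh pellet in lysis buffer, remove it and freeze the liquid, which brings the loss down to around a sixth. But that only approaches what tissue gives, and your tagging already supplies tissue from every animal without any further procedure.

Here is how I would proceed.

1. Label a tube for each koala before the examinations, and record the ear tag number against it. A complete genotype is of little use if it is assigned to the wrong animal.
2. Ask the vet to use a clean punch and forceps for each individual, so that tissue is not carried from one sample to the next.
3. Transfer each punch directly to its tube, and preserve and store it by your lab's normal tissue procedure.
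4. Extract with your usual tissue kit, following its digestion and elution instructions. Include an extraction blank to reveal contamination.
5. Check that the DNA meets the quantity and quality requirements of your library preparation. Keep any spare tissue or extract in case a library needs repeating.
6. Prepare the libraries, capture them with your panel, sequence them and call genotypes with your standard filters.
7. Calculate the fraction of targeted loci left uncalled for each koala. Assess accuracy as a separate matter through your normal replicate checks, and repeat any failed sample from the retained material.

You do not need to set up pellet washes or compare faecal preparations for this job, as they would add work without giving you more loci. Go ahead and genotype all 22 animals from their ear tissue.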